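Dear student,

To discover whether a gene tells neighbouring cells which way to point, embryologists silence it in a patch of jellyfish tissue and graft the patch into a host. Unfortunately, a graft that heals in badly can redirect the neighbours by itself, probably by pulling on them or changing their adhesion.

A similar difficulty arises when tagged protein in delivery particles is measured by the light it generates. Untagged particles aren't entirely dark, possibly because they weakly stimulate the detecting enzyme, and a particle-free blank hides this. In both cases the package produces an effect that gets ascribed to one feature within it. I thought of them while reading your plan.

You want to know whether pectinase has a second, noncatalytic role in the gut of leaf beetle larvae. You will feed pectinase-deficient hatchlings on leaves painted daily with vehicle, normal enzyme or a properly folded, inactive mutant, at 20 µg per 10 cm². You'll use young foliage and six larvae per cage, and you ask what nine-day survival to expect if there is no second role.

Your evidence for that role would be a whole molecule compared with no molecule, which includes whatever any such molecule does. The mutant is your graft or particle, and its supposed function is the silenced gene or tag. Unlike those packages, yours can be eaten, and it probably nourishes larvae that can barely open leaf cells. You might announce a new function on the strength of a snack.

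Even with no second role, expect the mutant to land between vehicle and normal enzyme, because this little accessible protein partly rescues these animals. Add boiled enzyme and serum albumin, each at 20 µg per 10 cm² in the same wetting agent, and size the groups assuming that all three will be intermediate. Normal enzyme against mutant measures catalysis. Pursue a second role only if the mutant beats both added controls, and then first exclude residual activity and contaminants.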